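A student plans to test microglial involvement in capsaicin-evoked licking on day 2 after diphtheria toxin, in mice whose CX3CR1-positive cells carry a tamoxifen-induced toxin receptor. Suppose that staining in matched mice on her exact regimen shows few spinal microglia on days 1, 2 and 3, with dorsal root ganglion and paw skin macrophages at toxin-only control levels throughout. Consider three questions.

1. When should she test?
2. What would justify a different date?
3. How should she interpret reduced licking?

1. She should keep day 2, because among the populations counted her regimen depletes only microglia.

2. A dip in ganglion or skin counts would justify waiting for recovery. Toxin can remove ganglion macrophages in such mice even three weeks after tamoxifen, confounding early pain tests, but her counts show no dip.

3. She should stain the tested mice too, using Iba1 for cord and ganglia and F4/80 for skin. If the pattern holds, she should attribute the reduction to microglial loss, without distinguishing spinal cord from brain.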